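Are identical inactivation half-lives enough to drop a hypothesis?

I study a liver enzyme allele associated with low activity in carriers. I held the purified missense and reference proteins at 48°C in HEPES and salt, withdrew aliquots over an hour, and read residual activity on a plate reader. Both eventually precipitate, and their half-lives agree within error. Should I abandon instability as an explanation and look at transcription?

Keep the hypothesis for one more experiment. Inside a hepatocyte, crowding by other macromolecules favours aggregation, and proteins that decay alike in dilute solution can behave differently there. Repeat the time course with four arms: each protein in your buffer, and each in buffer plus 30% (w/v) Ficoll. Express activity relative to an unheated sample from the same arm. For each medium, divide the variant's half-life by the reference half-life. If Ficoll lowers that ratio beyond experimental error, your first design missed a defect. How commonly this occurs is unknown.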